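To study hibernation, researchers first need a way to make Syrian hamsters enter torpor. Cold and short days take months if the animals are well fed. Carefully monitored food reduction after cold acclimation brings the onset forward, revealing an ability that a short study could have missed.

Likewise, a peptide that frees a sodium channel from its anchor seems ineffective in quiet sensory neurons. Once the cells are sensitized, it reduces their sodium conductance, probably because extra surface channels then rely on anchoring. Both negative results come from leaving out a trigger.

Try this exercise.

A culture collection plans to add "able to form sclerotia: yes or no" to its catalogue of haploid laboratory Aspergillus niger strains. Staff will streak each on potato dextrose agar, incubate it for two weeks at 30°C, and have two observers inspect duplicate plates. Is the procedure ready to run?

The solution begins with the word "able", a broad claim resting on one easy environment. Responses that await a signal will be undercounted wherever it is absent. Here the plain plate matches the generous ration and the quiet neuron, and sclerotia are the response in waiting. Capable strains would be catalogued as "no", however well the observers agreed.

The procedure therefore needs induction plates. The inducer cannot be deduced from hamsters or neurons: it is Triton X-100, and its mechanism is unknown. Potato dextrose agar supports induction, as does malt extract, but minimal and complete media do not. As a standard, spread 25–100 conidia on malt extract agar with 1% (v/v) Triton, alongside a known responder. Grow at 30°C, score on days 6 and 14, and list spontaneous and Triton-induced sclerotia separately.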